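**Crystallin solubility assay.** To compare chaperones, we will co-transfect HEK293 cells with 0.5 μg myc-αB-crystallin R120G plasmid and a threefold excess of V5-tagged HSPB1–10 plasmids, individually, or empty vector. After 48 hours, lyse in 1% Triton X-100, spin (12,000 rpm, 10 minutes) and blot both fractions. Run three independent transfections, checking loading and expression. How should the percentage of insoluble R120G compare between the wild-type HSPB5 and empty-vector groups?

I'll start with what the two proteins do together. R120G αB-crystallin forms abnormally large, unstable oligomers that collect into Triton-insoluble aggregates when overexpressed. Wild-type HSPB5 is the same protein without the mutation, and the two readily exchange subunits. With a threefold plasmid excess, most mutant subunits should end up in mixed oligomers dominated by wild-type protein, which should help keep them soluble.

Could the V5 tag spoil that? Small heat shock proteins use their terminal regions for assembly and client binding, so a tag could alter their activity and shuffle a close ranking across the family. To erase this particular comparison, though, it would have to largely prevent HSPB5 from mixing with the mutant, or make HSPB5 itself aggregate. That seems unlikely for a short epitope, since the α-crystallin domain that mediates dimerisation is intact and tagged αB-crystallin generally still oligomerises. I would be more cautious about calling another family member inactive from its tagged version alone.

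I also wonder whether the extra expression plasmid could lower R120G production and so reduce aggregation without any chaperoning. That would take a substantial fall in total mutant protein. The empty vector balances the DNA load, and the planned expression check would reveal such a fall, so I don't see a reason to change the design.

I expect the percentage of insoluble R120G to be clearly lower with wild-type HSPB5 than with empty vector, with myc signal shifting from pellet to supernatant, although some will probably remain insoluble. I would calculate it as pellet divided by pellet plus supernatant, using equivalent proportions of each fraction and anti-myc detection so that the wild-type protein isn't counted.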